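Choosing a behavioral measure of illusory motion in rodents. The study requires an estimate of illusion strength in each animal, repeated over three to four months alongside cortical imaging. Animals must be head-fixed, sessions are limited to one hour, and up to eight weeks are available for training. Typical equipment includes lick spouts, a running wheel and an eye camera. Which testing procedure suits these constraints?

I would use a lick-left/lick-right direction discrimination and measure how much real motion cancels the illusion. The shift in the point of subjective equality gives each animal's illusion strength in stimulus units, with trial-by-trial choices to relate to imaging. Go/no-go is easier to train but confounds perception with willingness to lick.

Assuming mice, I would start as follows:

- Spend one week on habituation and water scheduling, one on lick shaping, four on direction discrimination and two on weaker signals. Aim for unbiased choices and 80% correct on easy trials, and start a third more animals than you need.
- Use about seven signed levels of speed or coherence, a one-second stimulus and a half-second delay to help separate visual activity from licking. Expect 200 to 300 trials per session.
- Present the illusion on 10 to 15% of trials. Interleave both illusion directions and take half the difference between their null points, which cancels side bias. Include a matched control without the illusion.
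- Reward choices relative to the animal's own perceptual shift for each illusion direction. Update these estimates after each trial, using priors from earlier sessions or pilot animals and excluding the side bias shared with control trials. Rewarding physical direction teaches animals to compensate, while rewarding the illusory direction manufactures the effect. Even rewarding ambiguous trials randomly, always or never can shrink the measured illusion over months, because compensating still pays on the remaining trials.
- Pool eight to ten sessions per reported estimate, fit lapse rates and bootstrap the confidence intervals.

This reward rule is unproven in mice and must estimate the shift faster than they learn to compensate. Check that it recovers known biases from simulated learners at your trial counts, adding illusion trials if needed, and watch for declining estimates across sessions.

If the illusion drives eye movements, as wide-field reverse phi can, optokinetic nulling is the best alternative. It needs only habituation and the eye camera, so it is also my fallback if most animals remain below 70% at week six. However, the reflex is largely subcortical, which weakens any link to cortical activity or perception. The running wheel is most useful for recording locomotion as a covariate.

Train with the scanner noise and light shielding in place from early on, since introducing them later can disrupt performance. Record the eyes throughout, because tracking changes the motion reaching the retina.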